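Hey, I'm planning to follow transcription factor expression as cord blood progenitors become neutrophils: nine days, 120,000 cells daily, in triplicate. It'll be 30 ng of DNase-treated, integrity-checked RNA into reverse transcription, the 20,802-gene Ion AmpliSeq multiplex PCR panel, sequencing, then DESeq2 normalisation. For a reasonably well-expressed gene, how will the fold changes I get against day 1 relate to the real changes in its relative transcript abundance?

The step I'd think about is the multiplex PCR, since amplicons differ in efficiency, which distorts comparisons between genes. But you're comparing each gene with itself, using the same primers, input and cycle number, so its bias is nearly constant and cancels in the ratio. It would have to change from day to day to bend the time course, and there's little reason for that with intact RNA and limited cycling. DESeq2 handles sequencing depth and a few dominant granule transcripts, and counting noise is small for a well-expressed gene. Your fold changes against day 1 should therefore closely track the real changes in relative abundance, in both direction and approximate size.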